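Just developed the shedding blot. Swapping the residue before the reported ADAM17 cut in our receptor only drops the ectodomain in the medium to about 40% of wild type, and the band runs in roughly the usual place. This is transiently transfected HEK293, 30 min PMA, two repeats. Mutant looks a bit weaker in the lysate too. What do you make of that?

My best bet is that the mutant is still being cut by ADAM17, and that some of the drop reflects less receptor reaching the surface. ADAM17 tolerates many single substitutions, and stalk length and accessibility matter as well as sequence. It may also be cutting a few residues away, which wouldn't visibly shift an ectodomain band, so this neither confirms nor rules out the reported site.

Start by normalizing the medium signal to receptor in unstimulated lysate, using unsaturated exposures and the mature band if you can resolve it. If the mutant expresses at 70% of wild type, for example, your 40% becomes nearly 60%. A selective loss of the mature band would suggest a trafficking defect, which could explain the whole difference.

Next time, adjust DNA amounts to match surface levels, checked by flow cytometry or surface biotinylation. Change to fresh serum-free medium, then give both constructs 30 minutes of vehicle, PMA, or PMA plus inhibitor, such as 10 to 20 µM TAPI-1 added 30 minutes beforehand. Get at least three independent transfections. If the inhibitor removes the residual band, it's metalloprotease shedding. Resistance to about 1 µM GI254023X, which favours ADAM10, would point to ADAM17, and a knockdown or knockout would settle it. If the band ignores both PMA and TAPI-1, consider basal release by another protease.

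If you need an uncleavable receptor, I'd try proline just after the cut, since ADAM17 is more selective at that position, alongside a deletion of roughly ten residues spanning the site. The fallback is swapping in the stalk of a protein that isn't shed. Recheck surface expression and ligand binding for each.

If the exact site is what matters, map the C terminus of the shed ectodomain from both constructs by mass spectrometry. That distinguishes slower cutting at the original bond from a move to a neighbouring one.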